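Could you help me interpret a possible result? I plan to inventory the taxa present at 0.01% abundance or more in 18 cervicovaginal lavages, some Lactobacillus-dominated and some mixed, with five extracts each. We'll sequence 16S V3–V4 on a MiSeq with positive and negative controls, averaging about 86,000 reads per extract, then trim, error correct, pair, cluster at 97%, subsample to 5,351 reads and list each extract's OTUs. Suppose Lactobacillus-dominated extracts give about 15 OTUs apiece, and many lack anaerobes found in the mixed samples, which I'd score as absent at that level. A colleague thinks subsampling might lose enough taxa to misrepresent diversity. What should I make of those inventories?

Let's put the threshold beside the depth. At 0.01%, a taxon contributes one read in 10,000, so among 5,351 reads we expect about 0.54. Its chance of appearing at all is only about 41%. We don't reach 95% detection until roughly 0.056%, over five times the intended threshold. At 86,000 reads, we would expect 8.6 reads and almost never miss it through sampling alone.

We might hope equal depth makes the loss cancel. For Shannon diversity or the broad contrast between dominated and mixed communities, the loss matters little, because common taxa carry those results. For inventories, it doesn't cancel. An anaerobe at 5% in a mixed sample is always found, while the same organism at 0.02% beneath Lactobacillus is missed about a third of the time. False absences therefore concentrate in the samples where we want to claim absence. Combining five subsampled extracts would raise detection at 0.01% to about 93%, but that doesn't rescue the individual lists.

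Using more reads brings the opposite risk, since a few could be cross-talk from mixed samples on the same run. At 0.01%, that can rival a real signal, so we need to judge low counts against stray reads in the controls.

We should read the 15 OTUs as a partial inventory, dependable down to about 0.06%, and we can't score the missing anaerobes as absent at 0.01%. Your colleague is right about richness at that threshold, although the broad diversity contrast should hold. We should build the inventories from all quality-filtered reads, checking agreement across the five extracts and pooling them per lavage. For 95% detection at 0.01%, we need about 30,000 usable reads if one read counts, or 47,000 if we require two. Missing taxa should be reported as not detected, with the limit that each sample's depth supports.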